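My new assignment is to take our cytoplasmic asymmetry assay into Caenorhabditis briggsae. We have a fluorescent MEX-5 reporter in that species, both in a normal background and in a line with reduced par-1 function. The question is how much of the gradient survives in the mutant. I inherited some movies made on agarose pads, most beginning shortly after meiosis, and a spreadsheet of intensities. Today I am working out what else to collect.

Those early starts bother me, because they mean the embryos established polarity while pressed under glass. In C. elegans, that can make a weak par-1 mutant variable while leaving wild type largely unaffected. Well-behaved controls therefore wouldn't clear my mount. The observation concerns a single allele in another species, but guarding against it is cheap.

For both lines, I'll let the mothers carry the embryos through polarization, then dissect and mount without pausing. I'll judge stage right away, before any fluorescence. A zygote counts only if its maternal pronucleus had already set off toward the paternal one when the coverslip touched down. Merely having two pronuclei won't do. Anything younger or unclear gets replaced by a fresh dissection, never left to catch up.

At nuclear envelope breakdown I'll take a midplane image, subtract untagged-embryo background from fixed anterior and posterior window means, and divide anterior by posterior.

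The inherited early movies stay out of that estimate. To see whether C. briggsae is sensitive at all, I'll compare the average and scatter of early and late mounts, measured at that same landmark.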